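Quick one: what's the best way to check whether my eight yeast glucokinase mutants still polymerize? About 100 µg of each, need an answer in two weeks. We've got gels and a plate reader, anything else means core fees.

Use a pelleting assay and read it on SDS gels. Yeast Glk1 polymerizes with glucose and ATP, so look for protein that moves into the pellet only when they're added. You'll need an ultracentrifuge, ideally a neighbor's benchtop model for an afternoon. Native gels and activity assays won't settle it, since oligomer bands needn't mean filaments and unpolymerized enzyme can still be active.

Pre-spin the stocks to remove aggregates. Set up 30 µL reactions at about 10 µM (roughly 17 µg each), with and without 10 mM glucose and 10 mM MgATP. Incubate for 10 to 15 minutes at room temperature, spin at 100,000 g or more for 30 minutes, and run equal fractions of supernatant and pellet on a Coomassie gel. That leaves enough for a repeat. Establish the conditions with wild type first, include it in every spin, and mark the tubes' outer sides because the pellets may be invisible.

Pelleting without ligands suggests aggregation. Staying soluble means no polymerization at that concentration, so use the repeat to try twice as much. Work promptly, since the enzyme consumes its own ligands.

If you can't borrow a centrifuge, try following turbidity at 340 nm in a small-volume plate after adding ligands. Thin filaments scatter weakly, so trust negatives only if wild type gives a clear signal. Failing that, one negative-stain session is the best use of core fees and needs only a few micrograms each.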